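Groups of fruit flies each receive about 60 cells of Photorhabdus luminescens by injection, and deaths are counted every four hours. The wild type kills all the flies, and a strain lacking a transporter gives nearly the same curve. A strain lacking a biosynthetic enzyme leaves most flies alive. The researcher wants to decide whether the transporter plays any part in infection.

Calling the transporter dispensable could mistake a ceiling for equality. Suppose, as a simplification, that each cell independently starts a fatal infection with probability p. For a Poisson dose averaging m cells, survival is exp(−mp).

When mp = 18, halving p leaves survival near zero. When mp = 3, the same halving raises survival from 5% to 22%. A hundredfold defect shows in either case, so the enzyme mutant cannot validate the negative result.

Therefore, dilute until about 5–10% survive wild type, and compare the strains there and threefold higher, confirming equal doses by plating.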